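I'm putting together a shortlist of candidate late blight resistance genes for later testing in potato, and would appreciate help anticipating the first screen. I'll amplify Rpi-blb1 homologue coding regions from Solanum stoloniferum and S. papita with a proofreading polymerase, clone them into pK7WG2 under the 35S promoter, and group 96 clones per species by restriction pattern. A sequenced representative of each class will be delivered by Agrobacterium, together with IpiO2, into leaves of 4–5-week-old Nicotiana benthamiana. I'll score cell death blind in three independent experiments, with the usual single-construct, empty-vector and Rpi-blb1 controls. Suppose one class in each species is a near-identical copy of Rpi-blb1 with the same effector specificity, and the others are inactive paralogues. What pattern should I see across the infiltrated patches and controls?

Co-infiltration puts receptor and effector in the same cells, where recognition triggers hypersensitive cell death. Strong 35S expression can make some receptors fire alone, but your single-construct patches would reveal that. It could also exaggerate weak recognition, but your active copies share Rpi-blb1's specificity and the paralogues are inactive, so the pattern should be unaffected.

Expect one class from each species to give confluent necrosis with IpiO2 within roughly three to five days, resembling Rpi-blb1 plus IpiO2 in all three experiments. The other classes with IpiO2, each homologue alone, Rpi-blb1 alone, IpiO2 alone and the empty-vector controls should stay green or yellow slightly. Take the two responding classes forward into potato.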